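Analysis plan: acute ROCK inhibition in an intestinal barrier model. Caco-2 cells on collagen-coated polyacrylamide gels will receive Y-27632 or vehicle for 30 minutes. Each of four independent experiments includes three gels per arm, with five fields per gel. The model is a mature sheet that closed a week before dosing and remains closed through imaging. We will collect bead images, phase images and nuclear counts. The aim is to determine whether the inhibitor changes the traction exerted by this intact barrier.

Coverage needs to be a separate factor when a conclusion is meant to span open and closed epithelia. Control traction can fall steeply during closure, so a treatment can appear to lower traction in one state and raise it in the other. Here, both arms close long before dosing, and the question concerns only the intact barrier. We will therefore use the usual two-group comparison in that state.

1. Gels from the same seeding will be randomly assigned to inhibitor or vehicle. Dosing will be staggered so that each gel is imaged after the same exposure.

2. Fields will be taken at preset positions. An analyst unaware of treatment will record coverage and cells per area, and will log any exclusions for poor focus or gel damage.

3. After imaging, cells will be removed to obtain relaxed bead positions. Images will be corrected for drift, and traction will be reconstructed with identical settings throughout. Bare gels processed in the same way will provide the noise level.

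4. Each field will be summarized as T = sqrt(mean(tx² + ty²)), where tx and ty are the traction components. Fields will be averaged by gel, and gels by arm within each experiment, because neighboring fields are not independent replicates.

5. Each experiment will yield E = ln(T_inhibitor / T_vehicle). We will calculate the mean of the four values and its 95% confidence interval, using a t distribution with three degrees of freedom. Exponentiating will give the fold change and its limits.

6. The figure will show absolute traction for both arms, paired by experiment, with the noise level marked. Cell densities will be reported alongside it.

A fold change interval wholly below one will be read as reduced traction, and one wholly above one as increased traction. An interval spanning one will leave the direction unresolved. The conclusion will specify mature, closed Caco-2 monolayers.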